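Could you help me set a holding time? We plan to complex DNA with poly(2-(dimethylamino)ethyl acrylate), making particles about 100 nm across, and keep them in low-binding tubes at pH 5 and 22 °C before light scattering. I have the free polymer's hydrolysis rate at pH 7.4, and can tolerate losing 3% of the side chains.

Your rate belongs to different conditions, and any standard conversion will assume that your material responds like the ones that established it. Microscopists meet this when they expect every dye to bleach with the cube of two-photon laser power. The DNA stain DAPI can fade much less steeply, for unknown reasons.

Your equivalent is the tenfold drop in rate per pH unit for simple esters. I suspect it would let you keep particles long after they had exceeded your limit.

Uncomplexed polymers of this type slow only about 6.5-fold between pH 7.4 and 5 during their fast opening phase, and 22-fold afterwards, far short of 250-fold. Their initial constant at pH 5, roughly 0.016 per day, would give you just under two days, but bound DNA could change that. Measure released dimethylaminoethanol by NMR in the actual complexes, against an internal standard, several times on the first day and daily for a week. Fit early and late rates separately, and take 0.030 divided by the early constant as your cautious limit, first subtracting any existing loss.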